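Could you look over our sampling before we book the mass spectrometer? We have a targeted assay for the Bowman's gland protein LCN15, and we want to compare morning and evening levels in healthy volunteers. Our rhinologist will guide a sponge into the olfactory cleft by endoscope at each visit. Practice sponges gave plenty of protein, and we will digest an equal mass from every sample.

Those runs could report mostly respiratory mucus as olfactory secretion. Neither accurate placement nor plentiful protein establishes origin.

Use a head-down lavage, which gives roughly tenfold more LCN15 per microgram digested. With the volunteer kneeling, forehead on the floor, instill 1 mL of 37°C saline into one nostril. Wait one minute, then collect the drainage as they stand and snap-freeze it.

The evidence is limited, so first try both methods in opposite nostrils. Compare each sample's LCN15-to-protein ratio with that of respiratory mucus, and keep the method with greater enrichment.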